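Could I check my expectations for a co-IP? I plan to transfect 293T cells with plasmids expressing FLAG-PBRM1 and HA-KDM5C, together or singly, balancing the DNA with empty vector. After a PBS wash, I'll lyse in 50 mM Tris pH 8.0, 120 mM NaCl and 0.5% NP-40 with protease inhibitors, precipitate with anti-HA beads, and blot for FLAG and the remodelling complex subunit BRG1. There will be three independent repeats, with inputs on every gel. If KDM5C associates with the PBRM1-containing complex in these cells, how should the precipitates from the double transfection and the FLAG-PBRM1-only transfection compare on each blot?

I'll start with the buffer. NP-40 with 120 mM NaCl should preserve the remodelling complex, but it will leave some chromatin-bound protein in the pellet. That would only defeat the experiment if very little were released, and I expect a usable soluble pool, which the inputs will confirm.

Nothing here digests DNA, so chromatin fragments could bridge the two proteins. Without sonication, most chromatin should pellet on clearing, making this a modest concern. A benzonase-treated aliquot would test it. The beads could also retain some overexpressed PBRM1, but the FLAG-only sample measures exactly that, provided its FLAG input is comparable.

Then I think about the membrane. PBRM1 and BRG1 both run at roughly 180 to 200 kDa, so leftover FLAG signal could pass for BRG1 on reprobing. Separate blots remove that ambiguity.

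I therefore expect clear FLAG-PBRM1 and endogenous BRG1 bands in the anti-HA precipitate from the double transfection, and little or none of either from FLAG-PBRM1 alone, despite similar inputs. The HA-KDM5C-only precipitate may also contain BRG1, since the cells have their own PBRM1 complexes. That pattern supports association with the complex, though it does not establish direct binding.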